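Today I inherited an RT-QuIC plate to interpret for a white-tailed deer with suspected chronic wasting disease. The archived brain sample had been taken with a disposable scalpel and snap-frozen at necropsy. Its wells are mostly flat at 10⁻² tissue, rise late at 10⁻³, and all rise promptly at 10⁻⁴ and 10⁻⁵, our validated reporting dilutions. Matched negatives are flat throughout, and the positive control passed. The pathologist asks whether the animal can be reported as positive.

The natural first move is to put the flat wells down to inhibition and read the result at our usual dilutions. I think that is correct here.

When would I hesitate? If this were brain recovered from a paraffin block, I'd expect concentrated homogenate to amplify, probably because dewaxing strips out inhibitors. I'd then be watching for stray reactions in negatives and for prions picked up from the microtome, and I'd want doubtful blocks recut with new blades.

But this piece was snap-frozen and had its own scalpel. It has met neither solvents nor a shared blade. Its inhibitors are still present, and a signal that improves on dilution is just what I should expect from infected frozen brain.

I'll apply our normal threshold and replicate criteria at 10⁻⁴ and 10⁻⁵, record that the controls passed, and report the deer as RT-QuIC positive. My comment will say that the most concentrated wells are consistent with inhibition. Nothing here calls for resampling or a new cutoff.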